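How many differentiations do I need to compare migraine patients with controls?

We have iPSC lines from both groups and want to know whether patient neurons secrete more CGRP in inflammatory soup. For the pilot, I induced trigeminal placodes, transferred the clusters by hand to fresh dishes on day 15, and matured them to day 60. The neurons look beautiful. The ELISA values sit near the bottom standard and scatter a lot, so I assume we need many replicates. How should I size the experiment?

Repeat the pilot before sizing anything, because its scatter is probably assay noise. Transferring only clusters leaves behind the surrounding flat cells, which appear to sustain peptidergic fate. Without them, neurons largely stop making CGRP, and extra replicates cannot recover it.

Around day 15, lift the entire culture with Accutase and dissociate gently to single cells. Seed 200,000 total cells/cm² on Matrigel in medium containing N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Avoid untested sorting or antimitotics, and wait until at least day 55.

Confirm CGRP alongside a neuronal marker, then divide release after 24 hours of soup by vehicle release, with forskolin matched. Expect roughly three- to fivefold. Include 80 mM KCl for four hours as a positive control.

Support for this approach is limited and comes from healthy lines, so verify it in your patient lines. Then base your power calculation on the new variation between donors and between differentiations, treating the donor as the independent unit.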